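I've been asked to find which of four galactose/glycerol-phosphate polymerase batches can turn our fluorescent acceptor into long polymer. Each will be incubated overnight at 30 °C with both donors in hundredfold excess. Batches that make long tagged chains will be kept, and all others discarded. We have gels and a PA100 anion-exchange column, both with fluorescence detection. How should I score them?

The obvious worry is polymer started without acceptor, but that has no tag and won't fluoresce.

Using the column would mean classifying by position, where species with offsetting properties can be confused. Galactose pulls short chains earlier and glycerol-phosphate pushes them later, so several repeats can hide under the acceptor peak. That may well happen with a feeble batch.

Would it change my decision? A batch making only short chains is discarded just like a dead one. Long polymer elutes late, clear of the overlap.

I'll therefore use the ordinary salt gradient at pH 8, with no-enzyme and known active controls. I'll keep batches giving late fluorescent polymer and record the rest as "no long polymer detected".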